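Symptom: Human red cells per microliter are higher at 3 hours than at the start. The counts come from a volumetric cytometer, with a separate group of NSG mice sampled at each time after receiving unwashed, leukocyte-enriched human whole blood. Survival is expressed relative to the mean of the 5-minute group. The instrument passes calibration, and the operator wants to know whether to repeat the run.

Likely cause: This is the expected pattern for this product. The reference group was bled after many human cells had already left the circulation. Those cells seem to return over 2–4 hours, pushing later groups above 100%. Absolute counting cannot reveal a drop that preceded the earliest sample.

Action: Keep the data, and relabel the axis as a percentage of the 5-minute count. Expect few human red cells by 24 hours.

Confirmation: In the next run, match doses and body weights, and spike each dose with about 20 µl of washed, visibly fluorescent mouse red cells. Measure the human-to-tracer ratio in the syringe mixture, then divide each animal's ratio by it to obtain recovery. Add several early groups, beginning at 1 minute. Low early recovery that later increases, with comparable tracer counts across groups, supports a rebound. Erratic tracer counts suggest injection or sampling problems. This check is worthwhile because the mechanism is unproven and the height varies.

Prevention: Choose leukoreduced packed cells when assessing red cell quality, since they normally decline without rebounding.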